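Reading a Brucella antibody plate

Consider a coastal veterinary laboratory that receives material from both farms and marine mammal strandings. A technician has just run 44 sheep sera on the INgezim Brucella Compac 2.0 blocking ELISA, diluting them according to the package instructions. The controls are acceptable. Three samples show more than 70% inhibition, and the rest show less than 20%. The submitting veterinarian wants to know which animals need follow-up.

Begin by asking whether the instructions cover the species tested. With dolphin sera, the livestock dilutions can push unexposed animals over the cut-off, probably through nonspecific blocking, and a provisional 1:20 dilution is preferred. This plate holds sheep sera, which the instructions were written for. The technician therefore applies the ordinary 40% cut-off and reports three positives and 41 negatives. Further dilution is unwarranted and could hide weak responses. The three reactors proceed to confirmatory testing under the local brucellosis rules.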